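Dear student,

A quick glance at a nuclear magnetic resonance spectrum can convince you that a folded protein is unfolded. When the molecules clump, signals from their rigid cores fade, leaving mostly the floppy parts visible. Dilution with mild detergent can restore the missing peaks. More generally, concentrating a sticky material can hide the very property you seek.

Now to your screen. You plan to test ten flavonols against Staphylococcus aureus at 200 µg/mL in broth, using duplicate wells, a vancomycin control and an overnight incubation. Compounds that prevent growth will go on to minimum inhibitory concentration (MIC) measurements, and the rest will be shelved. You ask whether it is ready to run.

Your flavonols dissolve poorly and, like that protein, would be judged only when concentrated. A cloudy well could deceive you as the sparse spectrum does, and you would shelve an inhibitor. Aggregation is only a guess for flavonols, though, and detergent could affect bacteria, so borrow just the dilution.

Some flavonols stop S. aureus at one dose yet permit growth at two to four times as much. Others need high doses, and labs disagree even about the same compound, so find out with your own strain. Revise the plan to cover 8–512 µg/mL in twofold steps, with equal solvent and cell-free compound blanks. Read every well, and advance anything giving about 50% inhibition anywhere, whatever happens above it.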